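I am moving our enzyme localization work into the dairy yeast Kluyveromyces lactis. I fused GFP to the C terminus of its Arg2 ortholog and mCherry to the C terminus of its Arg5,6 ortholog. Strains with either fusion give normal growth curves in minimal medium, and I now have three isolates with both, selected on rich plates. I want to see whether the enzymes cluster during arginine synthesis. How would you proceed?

First find out whether those isolates still synthesize arginine. In Saccharomyces cerevisiae, C-terminal tags on these two proteins can produce an auxotroph although each is tolerated alone. That happens even though cleavage of Arg5,6 should separate its tag from the kinase that binds Arg2, so an interaction map cannot clear your design. The evidence is limited to plate growth in one background, and your species could go either way.

Wash the three isolates, both single fusions and the untagged parent, and adjust them to OD 0.5. Spot tenfold dilutions on rich agar, minimal agar, and minimal agar with 1 mM arginine. If only the double fusions fail on minimal agar and arginine restores them, the combination impairs the pathway.

In that case, image the single fusions separately, or change one fusion and test again. Imaging with added arginine would not show you normal synthesis.

If they pass, the result covers that background only. Even one gene deletion can change which tag pair fails, so repeat the plates for any mutants you make.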